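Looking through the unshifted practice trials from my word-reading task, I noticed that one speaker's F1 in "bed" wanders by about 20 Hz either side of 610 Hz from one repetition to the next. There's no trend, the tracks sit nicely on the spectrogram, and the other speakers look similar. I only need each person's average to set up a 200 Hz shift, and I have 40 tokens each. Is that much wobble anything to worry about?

No, that's ordinary variation between repetitions. About 20 Hz on 610 Hz is roughly 3%, and with clean tracks, no trend and similar behaviour in your other speakers, there is nothing to fix.

Forty tokens is plenty. Even if 20 Hz is the standard deviation rather than the full range, the standard error of the mean is about 3 Hz, so you know the average to within roughly 6 Hz with 95% confidence. That is negligible beside a 200 Hz shift.

Take each token's average F1 over the middle part of the vowel, drop any misread words, and use each person's mean. Keep the same measurement window and tracker settings for the shifted trials so that the comparison is like for like. It's also worth saving each person's standard deviation, as it gives you a handy yardstick for their response later. Then go ahead and set up the shift.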